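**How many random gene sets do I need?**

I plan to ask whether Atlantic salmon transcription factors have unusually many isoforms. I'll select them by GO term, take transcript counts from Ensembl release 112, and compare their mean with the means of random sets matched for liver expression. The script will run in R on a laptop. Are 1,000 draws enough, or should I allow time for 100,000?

**Best answer**

Before budgeting draws, look at what each one averages: a tally inherited from an automated pipeline. Wherever a recording process stops at some maximum, large values get written down as smaller ones. Resampling reuses those values, so no amount of it recovers what was left out.

In your annotation, transcript counts go no higher than ten. A technical limit is the likely explanation, though it isn't established. If transcription factors really are rich in isoforms, they stand to lose more than your random sets, and you could get a very precise p-value that makes them look ordinary.

About 10,000 draws is ample for a single test at the 0.05 level, provided that you handle ten as a lower bound. Run `table()` on the counts from the whole unfiltered annotation to see the ceiling yourself, and report what fraction of each group reaches it. For means, drop those genes from both the transcription factors and the pool you sample from. That lowers the means further and isn't known to reduce bias, so label them as applying to genes with nine transcripts or fewer.

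Spend the spare computing time on two runs of an expression-stratified permutation Wilcoxon test, one omitting the tens and one keeping them as a tied highest category. Should the runs disagree, say that your answer hinges on genes whose counts may be incomplete.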